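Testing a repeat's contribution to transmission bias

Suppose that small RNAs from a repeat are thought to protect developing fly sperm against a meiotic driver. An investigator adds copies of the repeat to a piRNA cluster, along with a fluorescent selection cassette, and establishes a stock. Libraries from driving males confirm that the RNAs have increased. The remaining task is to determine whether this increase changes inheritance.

Take out the selection cassette before trusting any negative result. Its strong promoter may change how cluster transcripts are made or routed, so that RNAs appear in libraries without functioning. Neither deeper sequencing nor larger crosses would expose this.

Build the cassette between loxP sites, cross to a Cre source, recover nonfluorescent chromosomes, and breed Cre away. Use PCR to establish that the cassette has gone and the repeat has stayed. Then measure drive and small RNAs for parental, marked, and excised chromosomes in one background. The excised allele decides the question. Interference is known from only a single construct and cluster, with its mechanism untested, and this comparison reveals whether it applies to yours.

Seek separate support by increasing output from the native repeat. Loss of Kipferl is a candidate for complex satellites, but accept it only after replicated sequencing shows more of the small RNAs in testes of the genotype being scored. It also affects other repeats and cannot stand alone. If this manipulation agrees with an effect seen only after excision, the cassette probably concealed that effect.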